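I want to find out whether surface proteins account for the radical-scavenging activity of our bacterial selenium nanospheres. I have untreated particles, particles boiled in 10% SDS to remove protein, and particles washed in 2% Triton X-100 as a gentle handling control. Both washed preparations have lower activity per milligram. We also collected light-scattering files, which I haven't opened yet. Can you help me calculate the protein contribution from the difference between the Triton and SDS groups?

Hold off on that subtraction, because your control may have changed substantially. Triton leaves more of the lipid-rich cap than boiling SDS does, yet it can cause greater aggregation, which could reduce accessible surface.

First, open the sizing files and compare both treatments with untreated particles. Look for increased diameter and polydispersity, then confirm clusters in several electron microscopy fields. Include SDS, which inexplicably leaves size unchanged in some preparations and increases it with cap loss in others. Laboratories have not found a consistent pattern, so your own measurements must decide.

Second, establish what came off. Using three independent batches in triplicate, quantify protein, lipid and carbohydrate on pelleted, resuspended particles, keeping supernatants separate. Convert to amounts per milligram of dry particles and compute 1 − treated/untreated.

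Third, compare activity with both sets of results, using untreated particles as the reference. If activity falls with protein loss while dispersion and other components stay similar, a protein role is plausible, although retained SDS could contribute. If aggregation or lipid also changes, these groups cannot isolate a protein contribution.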